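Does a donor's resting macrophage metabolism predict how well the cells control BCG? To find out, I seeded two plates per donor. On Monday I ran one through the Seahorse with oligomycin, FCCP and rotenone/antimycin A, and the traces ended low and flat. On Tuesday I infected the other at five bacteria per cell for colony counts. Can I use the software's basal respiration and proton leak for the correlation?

Yes, you can. Those values become doubtful when macrophages are heavily infected during the assay, because FCCP followed by rotenone/antimycin A can then elevate the reading used as background. Your bacteria went onto a separate plate a day later, so the cells you measured were uninfected, and their traces finished as expected.

Keep the default calculation, which subtracts each well's final minimum from its last baseline for basal respiration and from its oligomycin minimum for leak. Normalize to cell number, average by donor, and compare with your colony counts.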